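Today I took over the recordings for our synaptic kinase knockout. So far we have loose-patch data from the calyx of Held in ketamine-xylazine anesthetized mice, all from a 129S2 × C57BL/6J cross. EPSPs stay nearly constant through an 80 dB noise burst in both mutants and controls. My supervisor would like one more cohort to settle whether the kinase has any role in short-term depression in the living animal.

An in vivo baseline comes from a synapse that is already working. These hybrids fire spontaneously at roughly double the C57BL/6J rate, which probably uses up most of the available depression before the noise begins. More hybrids would just give me more flat traces. I'll run the next cohort as young adult littermates on pure C57BL/6J, plot depression against resting rate, and center the genotype comparison on cells under 20 Hz. Since the explanation is unproven, I'll first see whether slow-firing wild-type cells really do depress more.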